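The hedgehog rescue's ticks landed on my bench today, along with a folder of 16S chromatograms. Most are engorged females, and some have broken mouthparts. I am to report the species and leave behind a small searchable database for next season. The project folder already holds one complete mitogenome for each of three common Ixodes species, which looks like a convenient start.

With one record per species, though, I could never see a wrong label. My reads could match it perfectly and all take the wrong name.

I need company for those records. I will list every tick plausible on local hedgehogs, check synonyms, and collect several independently identified 16S sequences for each. If a candidate has none, I must sequence a voucher, or it can never compete for the top hit.

Then I will trim everything, mitogenomes included, to our amplicon and run a maximum-likelihood tree with bootstraps. Does each mitogenome fall among its namesakes? Any that does not is shelved until verified. I cannot assume misidentification, since faulty assembly or a real divergent lineage could also explain it.

For cutoffs, I will divide differing sites by compared sites and find the gap between within-species and between-species distances in verified records. COI and the surviving morphology must agree, or the tick stays in ethanol under a provisional name. Before handing over the database, I will try it on known ticks that I left out.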